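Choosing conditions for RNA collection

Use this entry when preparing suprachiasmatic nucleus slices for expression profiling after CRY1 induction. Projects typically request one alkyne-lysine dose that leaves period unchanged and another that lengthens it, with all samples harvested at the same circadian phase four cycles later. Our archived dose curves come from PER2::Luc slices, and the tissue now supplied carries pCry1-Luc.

The usual practice is to read doses and harvest times off the archive, but this can underestimate the slowing. PER2::Luc modifies a CRY1 partner and appears less responsive than pCry1-Luc, which retains native PER2. An overlooked hour per cycle puts your harvest about four hours out.

1. Raise archived period changes by 0.7–1 h over 1–10 mM, because upper doses may give twice the expected lengthening.
2. Treat 1 mM as active, even if its archived response is flat. Use vehicle as the unchanged condition until a lower dose is validated, or your control may drift too.
3. Multiply the revised period change by the cycles elapsed to estimate the harvest delay. Set final times from live traces, since slices vary.
4. Prepare a quarter more slices at 10 mM and include 5 mM, because damped rhythms may give no usable phase.
5. Record both lines with the same virus lot before committing to sequencing. The correction is provisional, with little evidence behind it and no established cause.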